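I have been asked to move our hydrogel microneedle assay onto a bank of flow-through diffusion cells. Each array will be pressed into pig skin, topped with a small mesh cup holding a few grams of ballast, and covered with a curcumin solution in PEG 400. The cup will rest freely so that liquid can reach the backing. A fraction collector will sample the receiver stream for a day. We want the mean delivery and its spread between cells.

The pumping is new, but the donor side worries me more. In Franz cells, a light, loose basket under PEG 400 can leave some arrays displaced and unswollen, and those deliver almost nothing while their neighbours do well. My own view is that the needles slip out before they have swelled. If that happened here, my spread would largely describe the mounting.

A solid weight would block the liquid, so I will try an open steel grid. I will insert the array, surround it with a 0.5 mm spacer ring to allow swelling, lay the grid on top, and clamp it under the donor chamber before dosing. That keeps most arrays seated in a Franz cell, though our chambers may need different dimensions.

First I will run several cells with cups and several with grids, all inserted alike, and check for embedded needles on dismantling. I will repeat that check in every run and never charge a loose array's zero to curcumin. If every cup holds, the cups stay. Otherwise I will switch, provided the grids hold more reliably.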